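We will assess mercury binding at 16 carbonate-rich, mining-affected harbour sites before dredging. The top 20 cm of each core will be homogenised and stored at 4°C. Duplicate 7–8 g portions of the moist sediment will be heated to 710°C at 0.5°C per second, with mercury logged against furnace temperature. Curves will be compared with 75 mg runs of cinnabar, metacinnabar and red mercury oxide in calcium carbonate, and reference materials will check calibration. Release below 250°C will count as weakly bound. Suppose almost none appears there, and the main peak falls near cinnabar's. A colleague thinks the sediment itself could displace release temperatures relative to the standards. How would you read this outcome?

Let's draw the two loads side by side: 75 mg of dry standard, and a hundred times that mass of wet sediment. Our axis shows furnace temperature, so we are assuming both keep up with it.

At roughly 40% moisture, we have 3 g of water, needing about 7 kJ to evaporate. The furnace goes from 100 to 250°C in five minutes, so drying within that window takes over 20 W. A small sample boat probably receives only several watts there. Its interior could therefore sit near 100°C while the furnace passes 250°C. Weakly bound mercury needs a delay of only about 100°C to land near cinnabar, at roughly 300 to 350°C, and that lag is quite plausible.

Our colleague's chemical matrix effects are also possible, since organic matter and sulfides can shift release, though the carbonate diluent matches the bulk mineral. Small, dry reference samples would not reveal the thermal lag.

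So we can't read this as cinnabar, or as evidence of low mobility during dredging. We would expect little release below 250°C even with weakly bound mercury present. We should rerun about 75 mg of gently dried sediment, checking total mercury for drying losses, alongside standards mixed into that sediment.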